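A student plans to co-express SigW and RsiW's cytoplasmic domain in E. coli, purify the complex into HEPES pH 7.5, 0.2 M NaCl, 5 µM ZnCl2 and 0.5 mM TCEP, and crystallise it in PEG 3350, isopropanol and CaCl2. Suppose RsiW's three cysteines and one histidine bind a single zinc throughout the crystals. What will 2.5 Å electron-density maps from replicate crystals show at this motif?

X-rays scatter from electrons, so a crystallographic map shows electron density averaged over the molecules in the crystal. Zinc has 30 electrons, compared with 16 for sulphur and seven for nitrogen, and a fully occupied, ordered zinc site is therefore conspicuous at 2.5 Å.

One might ask whether the metal came from the 5 µM ZnCl2 in the buffer instead of from the cell. That would matter for a claim about how RsiW acquires or retains zinc. Here the site is occupied throughout the crystals, and a zinc ion scatters identically wherever it came from, so its origin does not affect the prediction.

The maps will show one strong, compact peak surrounded in roughly tetrahedral geometry by three cysteine sulphurs and one histidine ring nitrogen. The refined distances should be about 2.3 Å for Zn–S and 2.0–2.1 Å for Zn–N. At this resolution, the metal's density will merge with that of its ligands at ordinary contour levels, while remaining prominent as the contour is raised. Omitting zinc from the model will leave a large positive difference peak, which should disappear when one zinc is refined at near-full occupancy with a B factor similar to its neighbours'. The cysteines will point towards the metal, with no disulphide between them.

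Replicate crystals should show the same single Cys3His zinc site, with only small differences in peak height and refined geometry.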